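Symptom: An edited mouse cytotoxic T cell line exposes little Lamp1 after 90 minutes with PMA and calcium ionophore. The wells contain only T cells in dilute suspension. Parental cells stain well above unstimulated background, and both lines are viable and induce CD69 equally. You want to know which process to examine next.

Response: Examine the secretory pathway. Poor integrin adhesion can imitate an exocytosis block when the missing Lamp1 signal is the part elicited by targets, because the drugs cannot substitute for contact. Your wells contain no targets, however, and the parental response is clear, so failed target binding cannot explain the deficit. Proceed to granule abundance, transport, docking and fusion. Reports on how much secretion the drugs elicit alone are mixed, so confirm in each repeat that parental cells remain clearly above background.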